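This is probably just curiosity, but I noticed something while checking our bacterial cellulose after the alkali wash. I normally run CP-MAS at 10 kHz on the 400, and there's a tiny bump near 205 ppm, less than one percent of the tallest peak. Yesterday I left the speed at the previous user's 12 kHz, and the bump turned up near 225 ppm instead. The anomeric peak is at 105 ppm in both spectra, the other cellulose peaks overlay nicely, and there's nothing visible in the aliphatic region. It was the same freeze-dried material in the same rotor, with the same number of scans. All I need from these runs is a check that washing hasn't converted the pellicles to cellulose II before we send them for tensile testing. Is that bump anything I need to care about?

No, it's a spinning sideband of the anomeric peak. Carbon resonates at about 100 MHz on your 400, so spinning at 10 kHz puts a sideband about 100 ppm from its parent, and 12 kHz puts it about 120 ppm away. Starting from 105 ppm, that gives 205 and 225 ppm, just as you saw. A real carbonyl peak would have stayed put when the speed changed.

An intensity below one percent is reasonable at these speeds. There will be a partner near 5 ppm at 10 kHz, but the two needn't be equally tall, and it can easily be lost in the noise.

For the washing check, look at C6 and C1. Cellulose I has its crystalline C6 near 65 ppm and C1 centred near 105 ppm. Conversion to cellulose II moves C6 intensity to about 63 ppm and adds a distinct C1 component near 107 ppm. A modest shoulder around 62 ppm is normal and comes from surface and disordered chains, so the 107 ppm feature is the more useful sign of partial conversion.

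Either spectrum will do for this. If the 65 ppm peak still dominates C6 and there's nothing new at 107 ppm, send the pellicles for testing.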